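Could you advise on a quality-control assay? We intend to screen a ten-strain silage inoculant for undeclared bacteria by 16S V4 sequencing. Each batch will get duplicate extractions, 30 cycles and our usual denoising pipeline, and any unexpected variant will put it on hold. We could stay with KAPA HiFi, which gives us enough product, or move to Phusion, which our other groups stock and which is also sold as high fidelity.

You are treating two products as interchangeable because they match on the advertised measure. Agreement on one sort of defect leaves them free to differ on another, and the unadvertised one may be the harder to clean out of your data.

These enzymes do have similar base error rates, and denoising removes most such errors anyway. Your assay is more exposed to chimeras, which arise when a partial copy from one strain is finished on another's template. Callers catch only some. The rest can appear as undeclared organisms, possibly in both duplicates, and put good batches on hold.

I'd stay with KAPA, because equal fidelity doesn't imply equal chimera formation. At 30 cycles, a reasonable starting expectation is 2% chimeric reads with KAPA and 8% with Phusion, though this comes from a single laboratory and nobody has established why.

Before any change, amplify a known mixture of your ten strains with both enzymes at 30 and 25 cycles. Generate every two-parent chimera from their sequences, and flag reads at least three bases closer to one of those than to any reference. Check what fraction your caller catches. Switch only if Phusion holds up on measured chimeras, denoised errors and yield.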